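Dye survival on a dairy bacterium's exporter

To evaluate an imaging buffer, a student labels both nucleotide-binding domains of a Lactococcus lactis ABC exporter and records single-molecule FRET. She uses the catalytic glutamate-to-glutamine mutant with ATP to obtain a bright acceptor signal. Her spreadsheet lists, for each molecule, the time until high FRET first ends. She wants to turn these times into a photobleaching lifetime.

Taking the mean as the dye lifetime could make the buffer look several times worse than it is, because every reopening would count as bleaching. Even without hydrolysis, closure can reverse, sometimes as quickly as wild type reopens.

A molecule remains closed with probability exp(−t/τ_closed), and its dyes survive with probability exp(−k_bleach × t). High FRET requires both, so the probabilities multiply, giving

1/τ_observed = 1/τ_closed + k_bleach.

If closures last 30 seconds and dyes last 120, the observed mean is 24 seconds, fivefold too short.

She must therefore return to the traces and separate reversible FRET drops from irreversible signal loss. Over total closed time T, the expected number of bleaching events is k_bleach × T. Hence k_bleach = N_bleached/T, which censors segments at opening, and τ_closed = T/N_opened.

For a reference that really stays shut, she should measure this lifetime and closed occupancy in both the mutant and wild type with 1 mM orthovanadate, supplying 5 mM Mg-ATP and saturating substrate. Neither can be assumed better, and either must clearly outlast untrapped wild type.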